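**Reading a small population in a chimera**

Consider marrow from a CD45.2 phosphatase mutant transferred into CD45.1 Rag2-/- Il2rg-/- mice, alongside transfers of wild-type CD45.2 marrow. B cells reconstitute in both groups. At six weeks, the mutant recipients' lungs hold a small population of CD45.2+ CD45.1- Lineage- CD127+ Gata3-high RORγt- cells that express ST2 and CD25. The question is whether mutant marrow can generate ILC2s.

It can. Origin becomes doubtful when graft and recipient share a CD45 allele, because these hosts may retain immature Gata3-high lung cells lacking ST2 and CD25. That finding varies between laboratories, and staining an untransplanted animal shows whether it applies to yours. Here, however, the hosts are CD45.1, so cells bearing only CD45.2 came from the donor, and their ST2 and CD25 demonstrate maturity. Count them in the ordinary way, compare numbers and frequencies with those of wild-type recipients, and report them as donor-derived ILC2s. No further proof of origin is needed.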